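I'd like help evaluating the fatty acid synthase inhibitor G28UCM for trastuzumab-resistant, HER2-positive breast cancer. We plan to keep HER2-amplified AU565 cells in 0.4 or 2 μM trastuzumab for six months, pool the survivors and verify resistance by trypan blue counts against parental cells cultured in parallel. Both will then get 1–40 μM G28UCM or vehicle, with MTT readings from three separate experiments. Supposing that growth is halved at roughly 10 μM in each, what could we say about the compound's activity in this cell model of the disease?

An AU565 cell under this selection spends six months with antibody bound to its HER2. With no immune effectors present, it mostly experiences dampened growth signalling and slower division. Could that favour cells lacking the amplification? They would have to take over much of the pool to invalidate the model, yet AU565 is strongly amplified and relies on HER2 for growth. Adapting through other receptors or downstream signalling while keeping the amplicon is much likelier. A HER2 blot or FISH would document this, but I wouldn't expect loss.

Once in G28UCM, the cell may alter its metabolism and reduce less MTT before it stops dividing. That could shift the apparent potency somewhat, but hiding substantial cross-resistance would require a large bias specific to the resistant pools, which nothing here suggests.

Provided your counts confirm resistance, you could say that G28UCM inhibits parental and trastuzumab-resistant AU565 cells with similar potency, with an IC50 of roughly 10 μM by MTT. Acquired trastuzumab resistance therefore brings no evident cross-resistance in this model. Whether the effect runs through fatty acid synthase, spares normal cells or holds in tumours would need separate experiments.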